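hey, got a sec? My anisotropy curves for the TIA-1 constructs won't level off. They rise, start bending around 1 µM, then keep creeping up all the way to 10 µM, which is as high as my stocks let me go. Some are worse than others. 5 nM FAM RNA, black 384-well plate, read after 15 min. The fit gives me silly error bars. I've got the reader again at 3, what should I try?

That sounds like specific binding followed by weaker nonspecific binding or aggregation, which TIA-1 is prone to, especially if your worst constructs retain the prion-like domain.

Before 3, spin the stocks hard for 10 minutes. Take your best and worst constructs and run twofold dilutions in buffer with 0.01% Tween-20, comparing your usual conditions, an extra 100 mM NaCl, and about 10 µg/mL tRNA. Keep the amount of storage buffer equal in every well, since glycerol carryover also raises anisotropy. Include protein-only blanks, a storage buffer titration and, if available, an unrelated FAM RNA. Read at 15 and 45 minutes to check for drift, and save the raw intensities.

If salt or tRNA flattens the creep, or the unrelated RNA shows it too, it's probably nonspecific, so use the condition that helps for the whole panel. Signal in the protein-only wells means scatter or fluorescent contamination, which you should subtract from each channel. If that signal grows with time, suspect aggregation and drop those concentrations.

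If some creep remains, fit one site plus a linear term and report an apparent Kd. Your error bars are huge because the fit can't locate the plateau, so give only a lower limit for any construct without a clear bend.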